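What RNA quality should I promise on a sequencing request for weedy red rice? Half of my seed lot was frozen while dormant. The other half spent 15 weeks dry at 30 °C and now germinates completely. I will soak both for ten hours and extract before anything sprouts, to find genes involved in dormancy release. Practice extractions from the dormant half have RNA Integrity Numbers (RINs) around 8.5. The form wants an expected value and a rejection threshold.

Most people would enter 8.5 for everything and reject anything below 7. That could cost you every afterripened sample. Months of warm, dry storage can lower RIN by about two units even when germination is complete, and a longer soak cannot be relied on to restore it.

Enter 8.5 for the dormant seeds and 8.5 − 2 = 6.5 for the stored ones. This estimate has a narrow basis, so check it by extracting both side by side. Ask the facility now to accept values near 6 and to use one tolerant library method throughout.

If the stored replicates are uniformly lower and the controls stay intact, repeating the extraction is unlikely to help. Troubleshoot if controls drop, replicates scatter, or scores fall well below 6.

RIN will be confounded with dormancy, so adjusting for it statistically can erase real differences. Instead, also imbibe both lots for several days somewhere too cold for germination, giving you a second low-RIN group. Compare the number of expressed genes, the top transcripts and clustering. If only one low-RIN group diverges strongly, degradation is unlikely to be the main cause.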